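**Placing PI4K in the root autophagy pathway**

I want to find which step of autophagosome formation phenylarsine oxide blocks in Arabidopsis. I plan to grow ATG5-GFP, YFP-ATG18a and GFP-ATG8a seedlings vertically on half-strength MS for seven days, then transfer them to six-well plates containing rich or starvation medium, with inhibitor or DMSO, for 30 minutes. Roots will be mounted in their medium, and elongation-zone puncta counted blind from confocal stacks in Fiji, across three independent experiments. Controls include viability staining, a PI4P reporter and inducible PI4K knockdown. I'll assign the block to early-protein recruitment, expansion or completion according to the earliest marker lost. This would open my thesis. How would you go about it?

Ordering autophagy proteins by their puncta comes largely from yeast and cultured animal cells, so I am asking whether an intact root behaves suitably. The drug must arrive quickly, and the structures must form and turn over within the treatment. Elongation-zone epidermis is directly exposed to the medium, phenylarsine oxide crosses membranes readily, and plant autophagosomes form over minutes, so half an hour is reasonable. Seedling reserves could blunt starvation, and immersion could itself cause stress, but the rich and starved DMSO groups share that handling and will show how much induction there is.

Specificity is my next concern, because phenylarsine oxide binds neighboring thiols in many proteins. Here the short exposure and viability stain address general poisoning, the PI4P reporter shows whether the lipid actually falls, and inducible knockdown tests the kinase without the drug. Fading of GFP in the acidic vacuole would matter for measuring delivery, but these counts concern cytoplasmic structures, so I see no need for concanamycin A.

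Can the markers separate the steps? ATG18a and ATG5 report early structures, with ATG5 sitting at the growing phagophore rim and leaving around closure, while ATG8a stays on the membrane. But what would it mean if the early puncta vanished? I see a punctum only when enough molecules gather in one place to outshine the cytoplasm. If ATG5 and ATG18a reached membranes that then failed to grow, they could be spread over many tiny structures and look just as diffuse as soluble protein. Failed expansion could therefore pass for failed recruitment, placing the block too early. The knockdown would not expose this, because it would be scored the same way.

I would keep the imaging and add two measurements on identically treated roots before naming the step. First, homogenize without detergent, pellet membranes at 100,000 × g or more, and blot lysate, supernatant and pellet for ATG5 and ATG18a, with membrane and soluble markers. Second, measure ATG8 lipidation on a 6 M urea gel. Early proteins leaving the pellet while totals hold would support impaired recruitment or retention. If they stay while lipidated ATG8 falls, the block probably follows their membrane association.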